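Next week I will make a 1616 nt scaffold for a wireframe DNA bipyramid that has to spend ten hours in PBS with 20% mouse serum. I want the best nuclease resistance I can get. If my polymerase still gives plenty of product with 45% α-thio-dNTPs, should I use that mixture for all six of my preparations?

No, replace 20% of each dNTP instead. Plenty of product cannot show that a scaffold will fold or last, and at 35% or more these particles can fold less efficiently and survive serum less well than at 20%.

The lower level can roughly double the ten-hour intact fraction over an unmodified scaffold, though you may still lose nearly half. It is not a proven exact optimum, so first compare 0%, 20% and 35% for folding by gel and survival in serum and matched nuclease-free buffer. Make all six at 20% unless a higher level both folds well and lasts longer.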